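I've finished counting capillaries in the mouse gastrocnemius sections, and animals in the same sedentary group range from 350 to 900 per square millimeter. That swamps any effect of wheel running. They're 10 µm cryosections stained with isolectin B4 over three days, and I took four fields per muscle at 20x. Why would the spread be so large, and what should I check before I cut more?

Field placement is the likeliest cause. Deep, oxidative gastrocnemius can have twice the capillary density of the superficial, glycolytic part, so four fields can easily produce that spread. Tile your existing slides from the highest and lowest animals and compare matched regions at the same muscle level, excluding soleus and plantaris. If they converge, recount everyone with deep and superficial regions scored separately.

Next, check fiber size and shape, since oblique cuts, shrinkage and freezing damage alter counts per area. Capillary-to-fiber ratio, from about 200 fibers per region, is more robust.

Finally, plot counts by staining day. If they cluster or capillaries look faint, stain spare sections in one batch with CD31 and laminin. Recut only if the sections are oblique, damaged or away from the midbelly.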